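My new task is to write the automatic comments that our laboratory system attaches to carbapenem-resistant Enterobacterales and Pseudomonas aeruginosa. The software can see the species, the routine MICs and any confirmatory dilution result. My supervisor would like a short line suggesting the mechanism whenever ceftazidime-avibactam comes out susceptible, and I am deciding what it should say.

The comment should read, for every species, "Metallo-β-lactamase remains possible; test for NDM, VIM and IMP before using this drug." I won't let a confirmatory dilution result suppress it, since functioning enzymes can go unnoticed at the zinc concentrations of either test. Nor will I quote a probability, as that shifts from one collection to another and ours is unmeasured. Gene-positive, susceptible isolates should trigger a clinician alert and a carbapenem inactivation test with and without EDTA. I need that activity result to separate a possible zinc effect from a defective gene.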